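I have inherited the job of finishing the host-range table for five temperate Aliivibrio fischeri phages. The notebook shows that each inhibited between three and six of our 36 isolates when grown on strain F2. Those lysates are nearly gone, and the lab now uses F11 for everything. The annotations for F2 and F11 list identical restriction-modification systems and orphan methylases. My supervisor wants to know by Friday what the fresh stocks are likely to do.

My first impulse is to copy the old numbers, but they describe these phages as made by F2. Another producer can change a spot range severalfold, and something near 10% can become something near 70%. For Friday I will say that the stocks may stay narrow or shrink, but that 25 or so positives is possible. The evidence for such large shifts is limited, so I have no multiplier to apply. Isolates lacking the receptor should stay negative.

The matching annotations do not tighten my forecast, since they say nothing about enzyme activity. Nor would unchanged genomes or clean CsCl bands, because methylation, the suspected cause, would pass both checks unnoticed.

Here is what I need to do.

1. I will plaque-purify each phage and grow it on both strains, recording ten separate stocks.
2. I will equalise titres and spot them side by side in triplicate, scoring zones as clear, turbid or absent and stating whether turbid counts as positive.
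3. I will calculate Dice similarity, 2c/(a+b), with a and b the isolates inhibited by each stock and c the overlap. I can credit differences to genotype only among stocks from one producer.
4. Once the first pairs are read, I will use their direction and size to revise my forecast for the rest, since one strain may generally give broader stocks.
5. Where a pair differs, I will retest after gradient purification to exclude soluble inhibitors, and sequence both for mutations or prophages picked up from the producer.
6. I will plate dilutions and calculate efficiency of plating as test-strain titre over reference-strain titre, because strong spots can clear without replication.
7. I will passage each stock through the other strain. A range that tracks the latest host points to a reversible, non-genetic effect, though I must compare native DNA modifications before calling it methylation.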